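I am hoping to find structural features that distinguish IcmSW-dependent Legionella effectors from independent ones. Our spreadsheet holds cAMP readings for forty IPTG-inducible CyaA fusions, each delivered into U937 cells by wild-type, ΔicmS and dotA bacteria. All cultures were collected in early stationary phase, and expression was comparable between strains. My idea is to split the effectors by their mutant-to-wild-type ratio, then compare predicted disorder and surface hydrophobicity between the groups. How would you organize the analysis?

Splitting the spreadsheet as it stands could put independent effectors into your dependent group, and every structural comparison would inherit those errors. When ΔicmS cultures reach stationary phase, ClpAP removes their DotL coupling protein, reducing export regardless of whether the cargo needs an adaptor. The wild type is spared, so collecting everything at the same stage does not cancel the effect. Secure the labels before analyzing features.

1. Establish when DotL declines. Blot equal amounts of wild-type and mutant cells at hourly intervals from early exponential into stationary phase, alongside your own growth curve.
2. Regrow the fusion strains and add IPTG during early exponential growth, aiming for similar, detectable expression after about 2.5 hours. That interval is a convenient choice and has not been optimized.
3. Take the cells in late exponential phase, while they are still multiplying and DotL is equal in both strains. Shift induction earlier if needed. The secretion apparatus is already competent at this stage.
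4. Wash, spin equal numbers onto differentiated U937 cells, and determine cAMP at one hour. Put RalF and SdeA in every batch as independent and dependent references.
5. Score each fusion as (ΔicmS − dotA) / (wild type − dotA). Accept a batch when RalF is around one and SdeA is much lower. If RalF is depressed with normal expression, repeat that batch with an earlier harvest.
6. Assign groups from replicated new scores, using the references as anchors and leaving ambiguous effectors unassigned. Then compare disorder and hydrophobicity, and also plot each against the continuous score.

Do not try to salvage the old ratios with a blanket adjustment. The magnitude of the distortion is not well established, and although RalF measured at both phases gives an estimate, it need not apply to every effector. If resources are tight, repeat the low and intermediate scorers first, because DotL loss pushes results toward apparent dependence.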